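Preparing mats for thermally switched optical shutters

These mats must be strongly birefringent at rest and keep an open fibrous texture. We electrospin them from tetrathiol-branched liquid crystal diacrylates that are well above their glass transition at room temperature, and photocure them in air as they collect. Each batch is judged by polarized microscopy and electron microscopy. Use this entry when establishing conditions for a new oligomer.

1. Measure the uncured oligomer's clearing point, because collection should stay below it as a precaution.
2. If that allows, heat the drum surface to about 50 °C with an infrared lamp, leaving the chamber near 26 °C. This is the key choice. A cool drum would slow flow, but only crosslinks make the structure permanent, and warmth appears to favor curing over relaxation.
3. Use 8–16% thioxanthone and 12–20% DBU relative to oligomer mass, with 365 nm light at 0.4 W/cm². Oxygen consumes radicals, so quick gelation needs generous initiation.
4. Collect at a surface speed near 8 m/s, and make an otherwise identical unheated mat. The case for heating is qualitative and comes from one chemistry, so each new material needs this check.
5. Wash both mats in dichloromethane before imaging, so that you judge only the cured network.
6. Score fiber shape and birefringence separately, since either can fail alone. If either is poor, look for slow curing before you try lowering the temperature.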